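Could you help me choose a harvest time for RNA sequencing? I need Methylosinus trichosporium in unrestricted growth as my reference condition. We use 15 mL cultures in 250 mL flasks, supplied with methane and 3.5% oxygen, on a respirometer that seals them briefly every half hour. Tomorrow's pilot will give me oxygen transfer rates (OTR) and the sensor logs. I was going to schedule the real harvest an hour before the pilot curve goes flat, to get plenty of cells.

Plan to harvest considerably earlier. With so little oxygen, expect the OTR to ease into its plateau over hours, so your proposed reference could already be oxygen limited.

Plot the pilot's ln(OTR) against time, find where it leaves its straight line, and harvest at an OTR comfortably below that point.

Also inspect the logs for oxygen dips during sealing and a decline across cycles. Both reduce the driving force for transfer just as demand grows. They are a likely but unproven cause of the rounding, so let your own pilot set the timing.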